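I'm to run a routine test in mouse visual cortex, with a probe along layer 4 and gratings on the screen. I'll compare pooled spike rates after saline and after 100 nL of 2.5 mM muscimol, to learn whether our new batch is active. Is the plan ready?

Pooling could hide a second affected source, which matters if I credit the whole loss to one target. Isradipine's suppression of kidney calcium waves possibly overstates one channel's role because it blocks another too.

Here thalamic axons can lose about 80% of their firing. Labs differ on that, so anyone classifying units should check for residual firing beside silent neurons, a slow, widespread second peak, and loss on thalamic silencing.

But I'm only asking whether the batch works. Any axonal drop caused by muscimol also requires active drug, so it can't change my answer. I'll run the plan as written, keep the stimuli identical, and pass the batch if firing collapses after muscimol but holds after saline.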